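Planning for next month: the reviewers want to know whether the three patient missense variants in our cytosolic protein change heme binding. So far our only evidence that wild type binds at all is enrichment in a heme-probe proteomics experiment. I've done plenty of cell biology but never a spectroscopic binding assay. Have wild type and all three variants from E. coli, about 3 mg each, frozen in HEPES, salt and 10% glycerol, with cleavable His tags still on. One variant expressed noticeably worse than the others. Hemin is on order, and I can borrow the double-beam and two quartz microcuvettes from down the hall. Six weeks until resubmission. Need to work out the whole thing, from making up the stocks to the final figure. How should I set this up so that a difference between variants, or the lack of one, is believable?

I'd use difference absorbance titrations, establishing wild-type binding first. Spend two weeks cleaving tags (they can bind heme), gel filtering and piloting. Check folding by CD or thermal shift, especially for the poor expresser, and start second preps now.

Make hemin fresh in 0.1 M NaOH, quantify it at 385 nm (58.4 per mM per cm), and dilute to 200 µM. Add equally to 5 µM protein and a buffer reference, in 0.2-equivalent steps to three equivalents, scanning 300 to 700 nm once stable. Run triplicates across both preps, with albumin as a positive control and a nonbinding protein as a negative. If wild type barely responds, binding may be slow or need reductant, so follow it for six hours in the dark, with and without 5 mM DTT, against matched hemin-only controls. If slow, titrate in separate, equilibrated tubes.

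Fit a quadratic binding equation, and show spectra, curves and Kd values with confidence intervals. Sharp breakpoints give only upper limits and can hide differences, so repeat those at 1 µM protein or compare heme transfer rates to apomyoglobin.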